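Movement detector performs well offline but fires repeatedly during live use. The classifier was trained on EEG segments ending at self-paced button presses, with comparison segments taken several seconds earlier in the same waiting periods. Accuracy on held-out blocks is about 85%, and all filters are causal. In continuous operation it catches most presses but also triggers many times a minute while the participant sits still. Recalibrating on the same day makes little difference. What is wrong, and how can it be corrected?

The likeliest problem is that training sampled too little of what waiting looks like. The pattern preceding a press may also occur often without one, and selecting segments by press time can hide this, even in held-out blocks. Live use tests every moment, so even 15% false positives at one decision per second gives nine triggers a minute. Your comparison segments also always came earlier, so the classifier may have learned elapsed waiting time.

Replay whole recordings and plot the output. A climb throughout each wait suggests the timing confound, while scattered peaks suggest ordinary fluctuations crossing the threshold. Inspect individual waits, since press-aligned averaging can turn slow fluctuations into a ramp.

Retrain on sliding windows labelled by whether a press follows within, say, 500 ms, including quiet rest and negatives matched for elapsed time, then add the false triggers as further negatives. Require about 200 ms above threshold, add a refractory period, and set the threshold by false alarms per minute on held-out continuous data. If too few presses survive, gate the detector with EMG, accepting later detection.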